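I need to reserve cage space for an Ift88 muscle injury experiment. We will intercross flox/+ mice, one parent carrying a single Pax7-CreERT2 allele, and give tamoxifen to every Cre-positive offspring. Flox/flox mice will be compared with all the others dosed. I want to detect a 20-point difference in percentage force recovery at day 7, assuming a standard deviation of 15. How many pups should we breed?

The usual worry is Cre or tamoxifen toxicity, but both your groups are exposed to both. What affects your numbers is that "all the others" includes partly manipulated animals. A baseline that already shows some of the effect leaves less to detect. In airway DNA damage assays, for example, the inhibitors used to expose lesions can raise damage in controls and obscure a harmful chemical.

Here, two thirds of your controls would lose one allele. If they had half the knockout deficit, your 20 points would become about 13, and you could miss a real effect.

The exact fraction is uncertain, but single-copy Ift88 deletion in muscle stem cells can reduce ciliation and regeneration, so heterozygotes belong in their own group or outside the experiment. Use only Cre-positive +/+ littermates given tamoxifen as controls. For 80% power at 5% significance, you need about 16 × (15/20)², or nine per group. Each required genotype is an eighth of the offspring, so reserve space for about 72 pups.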